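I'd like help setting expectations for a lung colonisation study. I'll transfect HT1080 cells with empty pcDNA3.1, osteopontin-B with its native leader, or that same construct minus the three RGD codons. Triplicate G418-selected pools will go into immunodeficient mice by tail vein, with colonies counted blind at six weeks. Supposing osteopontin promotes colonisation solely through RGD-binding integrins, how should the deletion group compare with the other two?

Removing Arg-Gly-Asp takes away the site that integrins such as αvβ3 and αvβ5 use to bind osteopontin. If that is the only route by which the protein promotes colonisation, whatever other interactions the mutant retains will give the cells no advantage. Any osteopontin that HT1080 cells or the mice make themselves is common to all three groups and simply contributes to the baseline.

Could the mutant give few colonies merely because less of it is secreted? That would require the deletion to disturb expression, folding or export. Here the promoter and leader are identical, the deletion keeps the reading frame, and osteopontin is largely disordered, so there is no compact fold for three missing residues to destabilise. Pooling also averages over integration sites, and three independent pools guard against an unlucky transfection. There is little reason to expect a shortage, and under your supposition the mutant would be ineffective however much was made.

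Tail-vein counts vary considerably between mice, so expect overlapping individual values, and look for a pattern that holds across the pools. At six weeks, the deletion group should have about as many lung colonies as the empty-vector group, and fewer than the group expressing intact osteopontin-B. Colonies will still form at the cells' baseline rate, but the increase due to added osteopontin should be lost.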